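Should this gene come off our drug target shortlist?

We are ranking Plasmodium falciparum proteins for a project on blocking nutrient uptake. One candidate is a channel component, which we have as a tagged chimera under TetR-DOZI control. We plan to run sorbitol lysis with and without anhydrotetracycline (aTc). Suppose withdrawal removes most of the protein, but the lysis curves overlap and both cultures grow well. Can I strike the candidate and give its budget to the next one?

Best answer: Keep it for now. A line like this can have impaired transport even on aTc, and comparing its two arms hides any defect they share. Good growth does not prove normal transport either. You could discard a real contributor because your reference was already low.

Grow the unmodified parent beside your line, each with and without 2 μM aTc. Match their stages and measure lysis in 280 mM sorbitol, without inhibitor, in at least three independent trials. Take permeability as 1/half-time and compare each arm with the parent first. If aTc shifts the parent, adjust the dose or correct for the shift.

If the +aTc arm matches the parent within a margin that matters to your project, it is a sound reference, although the leftover protein might still explain the overlap. If both arms are equally low, record an impaired line with no detectable further effect of depletion. That does not show that a shortage of your protein caused the gap.

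In either case, mark the candidate as unresolved, and consider a knockout in the same background before moving the money.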